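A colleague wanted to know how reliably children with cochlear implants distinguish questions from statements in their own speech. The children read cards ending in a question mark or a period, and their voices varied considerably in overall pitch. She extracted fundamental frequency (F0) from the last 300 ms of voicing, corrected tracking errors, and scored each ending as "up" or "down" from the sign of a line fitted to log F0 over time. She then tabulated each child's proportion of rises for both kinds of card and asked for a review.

These data arise when a child's vocal folds speed up or slow down, a microphone captures the change, and a regression turns it into a signed slope. The resulting table of ups and downs resembles one from a listening test, so it is worth asking who supplied the labels.

When people label single glides by ear, they lean toward "up" for high sounds and "down" for low ones. With voices this varied, a high-pitched fall could be recorded as a rise. Listening tests largely avoid that bias by asking for the odd one out among sweeps sharing a frequency range.

Here, every label came from a fitted slope. Moving a whole contour up an octave adds a constant to log F0, which changes the intercept and leaves the slope untouched. Overall height has no way to sway the scoring.

Her analysis stands. She should report the two proportions for each child with binomial confidence intervals and compare questions with statements as planned. No additional listening task is needed.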